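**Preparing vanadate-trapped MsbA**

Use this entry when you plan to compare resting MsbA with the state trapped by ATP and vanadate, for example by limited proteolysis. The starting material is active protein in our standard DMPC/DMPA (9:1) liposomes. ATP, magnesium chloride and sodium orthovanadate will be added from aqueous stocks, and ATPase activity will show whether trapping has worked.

Most people would simply add the reagents to the standard liposomes, and here that is correct. Lipid choice needs a closer look when a hydrophobic inhibitor reaches its pocket from the bilayer. G907, for instance, inhibits MsbA at a tenfold excess in POPE/POPG but needs about thirty times that for a substantial effect in DMPC/DMPA, so such compounds should be titrated in both. ATP and vanadate reach the nucleotide-binding domains directly from water and have no need to enter the membrane.

1. Confirm the ATPase activity of the batch. Trapping requires hydrolysis, because vanadate takes the place of released phosphate beside ADP.

2. Adjust the orthovanadate stock to pH 10 and boil it until colourless, rechecking the pH after cooling. This breaks down the yellow-orange decavanadate.

3. Divide one batch of liposomes into a resting sample, a trapping sample and a control that will receive MgATP without vanadate. Using one batch keeps protein content and orientation equal.

4. Add ATP, magnesium and vanadate to the trapping sample at millimolar concentrations, comfortably above the protein concentration. All three are needed to form the complex. Leave out DTT and EDTA, which interfere with vanadate.

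5. If inward-facing transporters must be trapped too, freeze and thaw all samples several times. This lets the solutes into the vesicle interior.

6. Incubate at your normal assay temperature, so that the protein can turn over and become trapped.

7. Pellet and wash an aliquot of the trapping sample and of the control, then assay promptly with fresh MgATP. Washing removes phosphate that would raise the background. Expect much lower activity after trapping.

8. If activity remains high, check the vanadate stock, ATP and magnesium, since the complex depends directly on them.

Once activity is suppressed, proceed with the comparison in DMPC/DMPA.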